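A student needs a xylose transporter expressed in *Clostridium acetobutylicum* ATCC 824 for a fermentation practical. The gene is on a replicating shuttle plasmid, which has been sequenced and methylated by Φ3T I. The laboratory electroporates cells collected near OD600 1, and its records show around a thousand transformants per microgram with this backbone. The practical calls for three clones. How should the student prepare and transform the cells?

The choice of procedure follows from the number of colonies required. Cells collected near OD600 1 can fall short when a library must be covered or a non-replicating vector must integrate. Such work calls for harvesting at OD600 0.2–0.25, growing about five times more culture and washing twice. That preparation can raise yield by orders of magnitude, although results differ between laboratories and should be checked locally.

Here the plasmid replicates and three clones suffice. Ten micrograms should give thousands of transformants, so the classic procedure is appropriate.

1. Inoculate about 60 mL of 2×YTG from a vigorous starter, and grow it anaerobically at 37°C to an OD600 near 1.
2. Centrifuge at 5,000 × g for 10 minutes at 4°C, excluding oxygen throughout.
3. Wash once in ice-cold anaerobic buffer containing 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄ at pH 7.4. Resuspend in about 2 mL of this buffer.
4. Combine 590 µL of cells with 10 µg of methylated plasmid in a chilled 4 mm cuvette, and leave it on ice for two minutes.
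5. Pulse at 2.0 kV, 25 µF and infinite resistance.
6. Add 1 mL of warm 2×YTG, transfer into another 9 mL and incubate for 1–3 hours at 37°C.
7. Pellet at room temperature, resuspend in 0.5 mL and spread neat and tenfold diluted samples on selective clostridial growth medium. Incubate anaerobically.
8. Restreak several colonies and keep three that are confirmed to carry the plasmid.

To check the batch, divide the colony count by the product of the micrograms of DNA and the fraction of the whole transformation plated. A value near 10³ per microgram is normal for this procedure and ample for the practical.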